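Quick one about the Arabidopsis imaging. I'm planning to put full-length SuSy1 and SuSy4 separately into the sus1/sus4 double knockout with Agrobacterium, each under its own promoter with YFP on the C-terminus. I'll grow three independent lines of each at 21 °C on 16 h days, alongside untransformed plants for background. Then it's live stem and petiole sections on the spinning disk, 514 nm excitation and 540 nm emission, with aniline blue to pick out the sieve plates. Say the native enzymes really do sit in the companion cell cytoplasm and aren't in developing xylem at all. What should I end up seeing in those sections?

The camera will record anything excited at 514 nm that emits near 540 nm, so I first ask what could imitate YFP. Lignified walls and cut cells can glow, but lignin is excited much more strongly by ultraviolet and violet light, and chlorophyll emits mostly beyond a 540 nm bandpass. Aniline blue should contribute little, and it needs its own ultraviolet or 405 nm channel. Background would have to resemble cytoplasm in particular phloem cells to mislead me, and stained, untransformed sections at identical settings would reveal that. With no fusion expressed, the transformants would simply look like those controls.

Could the tag inactivate the enzymes? It could, but fluorescence reports location, and the cell type is set mainly by the promoter. To change the picture, YFP would have to destabilise or redirect the protein, which is unlikely for a soluble enzyme with its full sequence retained. Activity would need a separate check for any functional claim, since this double mutant looks largely normal in ordinary growth conditions.

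I also consider movement into sieve elements, which free YFP can enter. Each fusion is roughly 120 kDa before forming tetramers, so it should largely stay put unless the tag is extensively cleaved.

I would therefore expect both fusions to light up the phloem of stem and petiole bundles, as small bright cells in cross-section and narrow, elongated cells in longitudinal section. The signal should fill the companion cell cytoplasm, sparing vacuoles, beside largely dark sieve elements identified by their aniline blue-stained plates. Developing xylem should look like the untransformed controls, with at most faint wall autofluorescence. Brightness will vary among the three lines, but the pattern should be the same.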